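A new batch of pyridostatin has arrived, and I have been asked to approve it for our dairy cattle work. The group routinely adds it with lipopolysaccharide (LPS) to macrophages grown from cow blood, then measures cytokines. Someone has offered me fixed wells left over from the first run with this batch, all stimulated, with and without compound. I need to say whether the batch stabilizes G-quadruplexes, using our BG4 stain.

A quick verdict from those leftovers could condemn a perfectly good batch. With LPS present from the start, pyridostatin may curb cytokines yet leave BG4 brightness unchanged. I need fresh, unstimulated macrophages given either the batch or its solvent, at our usual concentration and duration. For three independent cultures, I will divide average nuclear brightness with compound by that with solvent, and accept consistent ratios above one as evidence of stabilization. My worry comes from limited mouse evidence, so I will run an LPS-treated pair alongside to see whether it applies to cattle.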